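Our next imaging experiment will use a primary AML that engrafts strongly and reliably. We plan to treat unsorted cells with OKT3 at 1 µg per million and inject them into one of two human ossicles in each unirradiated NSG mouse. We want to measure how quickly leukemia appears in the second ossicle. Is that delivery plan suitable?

Yes. Local injection becomes a concern with poorly engrafting AML in unirradiated NSGS mice, where T cells can expand despite OKT3 and cause graft-versus-host disease. You have a vigorous sample in unirradiated NSG mice, a combination that shows no full T-cell expansion after local delivery. Outcomes vary somewhat by lab, so keep CD3 in your usual blood panel and confirm AML in each ossicle at harvest. Incubate with the antibody for 15–30 minutes, leave it unwashed and inject the first ossicle as you intended.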